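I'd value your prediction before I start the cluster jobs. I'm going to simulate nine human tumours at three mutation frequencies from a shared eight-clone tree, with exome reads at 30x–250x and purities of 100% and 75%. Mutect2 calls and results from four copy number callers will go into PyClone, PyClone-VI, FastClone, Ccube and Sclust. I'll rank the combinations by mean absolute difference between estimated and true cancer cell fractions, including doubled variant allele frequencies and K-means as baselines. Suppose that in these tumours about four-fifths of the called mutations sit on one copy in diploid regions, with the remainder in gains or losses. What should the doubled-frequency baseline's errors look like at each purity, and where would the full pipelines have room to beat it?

For a mutation on one copy in a diploid region, the expected allele frequency is purity times cancer cell fraction, divided by two. Doubling is therefore unbiased for four-fifths of the mutations at 100% purity, but returns three-quarters of the truth at 75%. Binomial sampling adds a standard deviation, for clonal mutations, of roughly 0.18 at 30x and 0.06 at 250x.

The remaining fifth carries copy number bias. In a pure tumour, a clonal mutation on one of three copies reads 0.67, on two of three reads 1.33, and on a sole remaining copy reads 2 unless capped. Average errors of 0.3–0.5 there would contribute roughly 0.06–0.10 overall.

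A single tree could favour particular clustering methods, and exomes provide fewer mutations and coarser copy number segments than genomes. Either could reorder closely matched pipelines, but neither changes the baseline arithmetic or invalidates a comparison under these conditions.

At 100% purity, the baseline should therefore be competitive, with diploid errors centred near zero and mean absolute errors for clonal mutations of about 0.15 at 30x and 0.05 at 250x, plus a tail from gains and losses. At 75%, diploid estimates will run 25% low, giving clonal errors near 0.25 at every depth and smaller absolute errors for subclones. The pipelines have most room in purity correction, then in the altered fifth and in pooling noisy mutations at low depth, a benefit K-means partly shares. Their margin should be narrowest in pure, deeply sequenced tumours.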